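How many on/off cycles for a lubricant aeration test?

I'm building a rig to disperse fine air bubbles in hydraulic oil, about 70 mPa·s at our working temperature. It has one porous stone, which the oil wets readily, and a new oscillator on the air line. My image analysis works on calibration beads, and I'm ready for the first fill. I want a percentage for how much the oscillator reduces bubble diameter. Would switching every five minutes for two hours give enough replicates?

Use one long steady block followed by one long oscillating block. With your schedule, only the first five minutes would be a trustworthy control.

A porous stone in a viscous, wetting liquid can retain the effect of oscillation, probably because each backstroke sucks liquid into the pores and narrows them. Steady bubbles then come out something like 25–45% smaller. That persists for around half an hour and maybe until the stone is dried. Your "off" periods would look too much like your "on" periods, and extra cycles would not remove the bias.

Begin with the stone clean and dry. Do your leak checks and focusing on steady air, and shut off the line to the tank whenever you tune the oscillator. Once size levels out, take all your steady videos across an hour, and plot diameter against time to estimate drift. Then turn on the oscillator, match the mean flow leaving the tank, let size level out again and record for an hour.

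Call the two number-mean diameters S and O. Your percentage is 100 × (1 − O/S). Trust it only if S − O is clearly larger than the change you get by extending the steady trend.

If you can, spend a third hour back on steady air, noting the time of each video. Its mean diameter P gives the carryover, 1 − P/S. Keep these videos out of the baseline and any drift correction. Overlay the histograms too, looking for a blend of the earlier two. Readings can stop changing without recovering, so both mean and shape must return within the original scatter.

For true replicates, drain, wash and dry the tank and stone, and confirm that S comes back. One fill counts as one run.

The evidence is slim and concerns ionic liquids in sealed equipment, so your oil's viscosity won't tell you the size of the effect. Give a spare fill three hours of steady air as a time control, and alternate only if carryover proves negligible.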